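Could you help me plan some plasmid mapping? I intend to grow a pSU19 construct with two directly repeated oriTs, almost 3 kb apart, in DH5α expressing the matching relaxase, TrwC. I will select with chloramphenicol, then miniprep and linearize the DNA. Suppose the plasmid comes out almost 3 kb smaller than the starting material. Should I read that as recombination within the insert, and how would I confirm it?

Yes, start with the insert. The backbone becomes the suspect when a paired-oriT pSU plasmid grows under chloramphenicol, because host IS10 can enter upstream of cat and add 1.3 kb. Yours would be losing DNA, which that insertion cannot explain. A loss matching the oriT spacing, with TrwC present, points to recombination between the two origins. Cut out the insert and run it beside the same digest of the parent plasmid, then sequence across the shortened region. If one oriT remains and the intervening DNA is gone, score the plasmid as a recombinant.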